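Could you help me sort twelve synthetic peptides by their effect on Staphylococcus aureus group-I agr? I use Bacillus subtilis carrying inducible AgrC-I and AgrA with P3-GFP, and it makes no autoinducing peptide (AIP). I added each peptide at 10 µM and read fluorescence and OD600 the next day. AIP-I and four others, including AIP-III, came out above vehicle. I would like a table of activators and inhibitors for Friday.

A table made from this plate would list AIP-III as an activator, although it inhibits group-I agr in S. aureus. In B. subtilis, expect it to give roughly 70% of the AIP-I response. Your other three hits could also be native inhibitors.

1. Calculate F, the blank-corrected fluorescence per OD600, for uninduced cells, induced cells with vehicle, and induced cells with saturating AIP-I. Basal AgrA activity can leave only a twofold window above vehicle. If background is high, check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.
2. Score each peptide as (F_sample − F_vehicle)/(F_AIP-I − F_vehicle), keeping negative values. Include several known inhibitors, with AIP-II as your specificity control.
3. Most importantly, test every candidate against AIP-I. One that raises signal alone but lowers it in competition is a partial agonist in this strain.
4. Rank the peptides by dose–response curves.
5. Confirm each important direction in an S. aureus reporter.

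For Friday, head the column "Response alone in B. subtilis" and mark the activator calls as provisional.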